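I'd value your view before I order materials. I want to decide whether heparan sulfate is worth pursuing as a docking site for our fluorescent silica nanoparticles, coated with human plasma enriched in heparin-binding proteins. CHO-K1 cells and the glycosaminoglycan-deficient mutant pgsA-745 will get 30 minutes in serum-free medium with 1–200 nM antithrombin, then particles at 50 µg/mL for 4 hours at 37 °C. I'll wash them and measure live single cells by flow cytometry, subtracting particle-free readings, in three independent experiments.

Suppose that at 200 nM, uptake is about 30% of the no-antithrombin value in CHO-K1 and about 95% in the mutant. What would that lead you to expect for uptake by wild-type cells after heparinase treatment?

Antithrombin could lower uptake by impairing endocytosis itself, whatever the particles bind. To explain the result, however, it would have to suppress internalisation by about 70%, and the mutant loses only 5% at the same dose. Provided the mutant's signal is comfortably above background, general inhibition is far too small to matter. An effect confined to a glycosaminoglycan-dependent uptake route remains conceivable, but simple competition is likelier, and either would implicate these chains.

The mutant lacks chondroitin sulfate as well as heparan sulfate, so the comparison alone does not distinguish them. For heparinase to have little effect, chondroitin sulfate would have to carry most of the antithrombin-sensitive uptake. That is unlikely, because heparan sulfate is the predominant glycosaminoglycan on CHO cells, and both antithrombin and the coating proteins favour heparin-like chains.

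Heparan sulfate also returns to the surface over hours after digestion. Recovery during a four-hour incubation could shrink the effect noticeably, although keeping the enzyme present should limit this.

Heparinase should therefore substantially reduce wild-type uptake, to roughly 30–50% of the untreated value if digestion is thorough, with little further inhibition by antithrombin and little change in the mutant. The exact residual need not match 30%, since competition and digestion may differ in completeness. Such results would make heparan sulfate worth pursuing, and a sensible order would include heparinases I and III, for use before and during particle exposure, and an antibody such as 10E4 to confirm removal.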